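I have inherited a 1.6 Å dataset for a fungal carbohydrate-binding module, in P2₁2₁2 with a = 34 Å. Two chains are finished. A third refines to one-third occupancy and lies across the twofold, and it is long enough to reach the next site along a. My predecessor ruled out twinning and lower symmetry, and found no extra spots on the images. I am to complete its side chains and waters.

That third chain overlaps its symmetry mate, so lowering the contour would only show me both. I will build in a tripled cell, copying the ordered chains by a and 2a and placing this chain once, clash-free, at full occupancy. I will reindex as (3h, k, l). Crucially, I must extend the existing free-R flags to all unmeasured reflections, so that REFMAC5 fills them with calculated terms and separates the densities. Those maps will flatter my model, so each round needs geometry checks as well as regenerated, identical copies. Finally, I will collapse to the true cell, restore occupancy 0.33 and refine against the original data for deposition.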